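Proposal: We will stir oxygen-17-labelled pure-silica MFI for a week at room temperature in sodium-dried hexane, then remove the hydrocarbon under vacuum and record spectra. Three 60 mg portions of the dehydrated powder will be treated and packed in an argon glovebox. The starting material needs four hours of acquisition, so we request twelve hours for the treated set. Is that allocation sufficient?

Review: The schedule assumes that a label outlasts a long immersion. That fails when a liquid offers atoms of the same element and bonds can reopen to accept them. Hydrophobic though it is, MFI stirred in water for a week loses about a third of its oxygen label with little structural sign, and then needs over twice the scans.

Such dilution requires a supply of unlabelled oxygen, however, and dry hexane under argon provides none. The enrichment will be the same afterwards. I support the request as it stands: pack the same mass as for the starting material, and allow four hours for each portion.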